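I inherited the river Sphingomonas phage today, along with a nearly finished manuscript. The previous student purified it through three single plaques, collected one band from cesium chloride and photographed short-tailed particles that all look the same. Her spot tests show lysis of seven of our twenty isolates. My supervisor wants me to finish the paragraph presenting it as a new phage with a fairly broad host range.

That paragraph assumes there is one phage in the tube, and I cannot find anything that establishes it. A second phage of the same build and density would be invisible in both the band and the pictures. Even triple picking can carry a pair along, although I know of no good estimate of how often. The apparent breadth might come from two narrower phages, so I am changing "the phage lyses" to "the stock, which may be mixed, clears."

What I need most is her actual assay stock. I will send DNA from nuclease-treated particles for deep sequencing, assemble the whole clean read set de novo, and go through each viral contig and the leftover reads. One genome covering essentially all viral reads would settle the matter as far as I can detect.

With two, I will need a specific terminase PCR for each, run on several new single-plaque lysates. I would grow and resequence any carrying one marker, and report co-occurrence if none does. Either way, I will plate dilutions on the seven isolates before calling them hosts.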